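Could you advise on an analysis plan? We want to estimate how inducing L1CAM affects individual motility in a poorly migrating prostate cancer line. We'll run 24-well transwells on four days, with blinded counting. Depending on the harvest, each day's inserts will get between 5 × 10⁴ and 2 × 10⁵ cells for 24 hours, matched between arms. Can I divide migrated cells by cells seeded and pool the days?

Dividing assumes that the fraction crossing reflects motility alone, yet your treatment may also alter how cells stick together. If groups differ in something else that enters a measurement, its contribution gets reported under the wrong name. In mouse eyeblink training, for instance, poor learners can seem to have poor timing, because random twitches account for more of their recorded blinks.

For you, the intruder is adhesion, and its influence is likely to vary by day. Your range covers roughly a quarter of the membrane to all of it. At the upper end, induced cells will probably anchor each other on top. Pooling could erase a real increase or give you a convincing decrease.

Heavy seeding with long incubation can change the sign of this effect, and dividing by input won't restore it. The evidence is narrow and the crossover density unknown, so don't assume your lowest load is safe. Standardise on 2 × 10⁴ cells, with a 2 × 10⁵ set each day. Pilot both arms at 4, 8 and 16 hours, and adopt the shortest countable incubation that leaves sparse cells mostly single. Calculate induced-to-control ratios for each density. If they diverge, report both unpooled, with the sparse ratio as your estimate of individual motility.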